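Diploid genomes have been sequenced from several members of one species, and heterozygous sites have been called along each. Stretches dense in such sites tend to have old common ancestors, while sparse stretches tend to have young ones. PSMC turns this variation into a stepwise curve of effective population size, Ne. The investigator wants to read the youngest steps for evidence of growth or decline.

Most people would first fit `"4+25*2+4+6"` and, on seeing a sharp recent peak, split the first interval for every sample. Consider what those fits rest on.

Two lineages coalesce at a rate of 1/(2Ne) per generation. An interval's estimated size therefore varies roughly inversely with the coalescences assigned to it, and one genome holds few recent ones. Merging intervals pools these events but forces one size onto a changing history. Splitting relaxes that constraint but leaves fewer events per parameter, so a chance shortfall can inflate Ne. This mechanism is plausible rather than proven, but it suggests why splitting removes spikes in some genomes and creates them in others.

It follows that each genome needs the unsplit fit alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with other settings fixed. The two split fits alone could share an artifact. Divide each recent interval's Ne by its higher neighbor's, and choose, genome by genome, the pattern with the least extreme ratios. No cutoff is validated, and smoothness does not prove accuracy, so cross-check with SMC++. A spike surviving all three fits leaves that period unresolved.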